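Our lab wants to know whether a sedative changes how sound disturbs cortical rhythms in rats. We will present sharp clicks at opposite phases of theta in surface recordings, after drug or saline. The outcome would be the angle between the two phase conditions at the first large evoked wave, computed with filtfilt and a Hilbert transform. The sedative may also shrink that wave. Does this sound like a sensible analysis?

Add a causal estimate before comparing treatments. In human frontal alpha, loud sounds delivered accurately at opposite phases appear nearly in phase about 60 ms later under zero-phase filtering, yet nearly opposite under causal analysis. I would not take the same outcome for granted in rat theta. But if the convergence comes from the evoked wave seeping into earlier estimates, a smaller wave could pass for weaker resetting.

For every click, take raw windows that finish at onset and at the wave's latency. Compute their spectra, clear the negative half and double the positive half. Multiply by the complex frequency response of a causal band-pass, trying 0.75 to 1.25 times each rat's theta frequency. The final point of the inverse transform gives the phase.

Within each treatment, compare the angle between condition means at both times under both methods. When onset is accurate, later convergence is no reason to alter the trigger or exclude a rat. Keep those animals, and report the drug effect once per estimator, presenting neither as proof of altered resetting.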